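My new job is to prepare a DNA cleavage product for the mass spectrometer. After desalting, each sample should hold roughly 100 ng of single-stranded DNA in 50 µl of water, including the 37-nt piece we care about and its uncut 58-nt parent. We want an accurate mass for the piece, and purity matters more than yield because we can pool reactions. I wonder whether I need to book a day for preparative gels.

I can probably do this with two rounds of SPRIselect beads, although a standard cleanup wouldn't resolve such short strands. I'll add 101 µl of bead suspension containing 20% PEG and 119 µl of isopropanol, giving 7.5% PEG and 44% isopropanol. The parent binds, so I keep the supernatant. Adding 133 µl of fresh suspension and 222 µl of isopropanol takes that to 54.5%. Washing and eluting these beads should give about a third of my 37-mer, almost pure.

Leftover salts might shift things, so I'll first test each strand alone at 41%, 44% and 47%, comparing eluate with input by fluorometry.

Why doesn't the alcohol just bring everything down together? Capture depends steeply on both length and isopropanol, and shorter strands need more. The parent reaches half recovery near 39%, whereas my piece needs about 48%, so a concentration between them favors the parent.

If an electrophoresis trace shows the short peak remaining and the long one nearly gone, I'll pool bead eluates and book no gel time.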